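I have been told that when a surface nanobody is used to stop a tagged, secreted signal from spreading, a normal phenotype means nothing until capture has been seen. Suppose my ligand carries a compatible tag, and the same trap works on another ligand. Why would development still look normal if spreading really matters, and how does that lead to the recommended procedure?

Why a compatible fusion escapes capture is unsettled, and the fault could lie in the fusion rather than the ligand. Why the phenotype then misleads follows from how it arises.

Let target cells normally receive an amount L, and let the trap remove a fraction f. They now receive L(1 − f). A normal phenotype results if dispersed ligand is unnecessary, but also if f is too small to matter. The phenotype cannot separate these cases, and success with another ligand does not establish f for yours. In C. elegans, Morphotrap captures Wnt/EGL-20, yet in body wall muscle it does not visibly capture YPET-tagged FGF/EGL-17, whose dispersal is required.

You therefore need independent evidence about f. Image the trap tissue with and without the trap, ideally beside a ligand it is known to capture. If yours accumulates, estimate f as 1 − (target signal with trap ÷ target signal without), after background subtraction, and read the phenotype against that depletion.

If nothing accumulates, set the phenotype aside. Try the ligand's receptor as a tag-independent sink to reduce dispersal, or block dispersal by tethering the endogenous ligand, with a control showing that it remains active.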